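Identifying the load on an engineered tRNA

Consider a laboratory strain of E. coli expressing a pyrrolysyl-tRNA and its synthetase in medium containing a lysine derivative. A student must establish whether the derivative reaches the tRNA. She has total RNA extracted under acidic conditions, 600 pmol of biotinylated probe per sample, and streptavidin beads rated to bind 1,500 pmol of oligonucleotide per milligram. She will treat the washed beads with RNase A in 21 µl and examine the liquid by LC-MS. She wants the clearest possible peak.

The peak arises through two successive events. Beads capture the probe with its tRNA, and RNase A then frees the terminal adenosine with its attached amino acid. Adding beads for safety helps capture only until the probe is accommodated. Beyond that point, doubling the pellet in a small digest can reduce signal two- to threefold, a loss that correcting for liquid volume does not repair. Impaired digestion is suspected but unproven.

The starting quantity is therefore calculated:

Bead mass (mg) = 1.25 × probe (pmol) ÷ capacity (pmol/mg).

The student should use 0.5 mg with 250 µg of RNA, and respond to a weak peak by supplying more RNA. Samples being compared must share the same bead mass and input.

Because this guidance rests on little evidence, she should also divide one preparation among triplicates at 0.25, 0.5 and 1 mg. Each is scored as (summed isomer area ÷ internal standard area) × (total supernatant volume ÷ aliquot volume). The lightest pellet approaching the highest score becomes her standard.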